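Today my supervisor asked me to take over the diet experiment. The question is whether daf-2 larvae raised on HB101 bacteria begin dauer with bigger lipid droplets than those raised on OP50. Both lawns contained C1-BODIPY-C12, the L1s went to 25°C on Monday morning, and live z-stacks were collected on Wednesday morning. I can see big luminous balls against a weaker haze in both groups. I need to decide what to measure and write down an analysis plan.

Monday to Wednesday is about 48 hours, which makes these day 0 dauers, provided both diets gave the same timing. I will confirm that first, since stage determines how I read this dye. With late non-dauer larvae I would suspect that the luminous balls were gut granules. In new daf-2 dauers they should mostly be droplets, and masking them would remove the stores I am meant to compare.

That expectation rests on limited evidence, so I want a control on each diet. I will raise daf-2; glo-4, which lacks gut granules, next to daf-2, matching dauer age, dye and microscope settings. If the balls are present in both genotypes, granules matter little and I will measure diameters with no upper brightness cutoff. If glo-4 abolishes them, they were probably granules and I will move to fixed staining.

I will also fix some siblings for BODIPY staining, since a real dietary difference in droplet size should appear there too. My report will specify live day 0 dauers fed dye from L1.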